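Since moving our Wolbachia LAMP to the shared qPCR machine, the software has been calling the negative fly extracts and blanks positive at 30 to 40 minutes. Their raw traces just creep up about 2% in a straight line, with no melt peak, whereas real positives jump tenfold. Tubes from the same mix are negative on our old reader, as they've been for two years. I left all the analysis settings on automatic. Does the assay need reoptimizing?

No, the assay sounds fine. A straight 2% rise with no melt peak is baseline drift, and your old reader agrees that those samples are negative. Most likely the automatic threshold is sitting so close to the baseline that the drift eventually crosses it. Automatic baseline correction can contribute too, since it is designed for PCR curves.

You can fix this using the runs you already have. Switch to a manual baseline over the flat stretch after the initial settling and before your earliest positive starts rising, for example minutes 2 to 6 if nothing rises before 10. The software probably counts in cycles, so convert using your read interval. Then set a manual threshold at about 10% of the rise of a typical positive, which will be far above the drift. Use the linear view, because the log plot makes tiny changes look impressive.

Also check whether ROX is selected as a passive reference, and set it to none if your mix doesn't contain it. Otherwise the software divides your signal by background noise.

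After reanalysis, the blanks and negative flies should have no threshold time, while the positives should all still be called, perhaps slightly later. Confirm on a weak positive or a diluted extract that you aren't losing low titre infections, and keep your usual cutoff time if that agrees with the old reader. If the software still won't cooperate, export the raw fluorescence and call a sample positive when it doubles its starting signal within the cutoff and has the expected melt peak. I'd only revisit the chemistry if negatives began showing steep rises with a melt peak.

Save the settings as your own named template, and check it has loaded each time, since a shared machine may revert to its defaults or the last user's choices.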